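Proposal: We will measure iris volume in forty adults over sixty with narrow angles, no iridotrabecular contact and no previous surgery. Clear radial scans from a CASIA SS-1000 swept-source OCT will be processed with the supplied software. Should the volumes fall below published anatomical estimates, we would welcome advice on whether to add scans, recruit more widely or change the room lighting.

Review: All three fallbacks leave a program in charge of locating poorly visible borders. Tissue that fades into its surroundings is apt to be excluded, however often it is imaged. Here pigment probably conceals the iris root, while the pupil margin is hard to separate from the lens. A shortfall could thus be mistaken for unusually small irises in this population.

The next step should be to reopen the existing scans. Automatic outlines routinely clip those two regions, costing about 3.5 µL, or 10%, in narrow-angle eyes, while overstating the anterior chamber by only about 1%. Extend each slice's outline to the ciliary body junction, pupil margin and posterior pigment border, obtain a second reading, and recompute. I would budget for this even if the volumes look plausible. If only exported numbers survive, add 3-3.5 µL and label the results as estimates.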